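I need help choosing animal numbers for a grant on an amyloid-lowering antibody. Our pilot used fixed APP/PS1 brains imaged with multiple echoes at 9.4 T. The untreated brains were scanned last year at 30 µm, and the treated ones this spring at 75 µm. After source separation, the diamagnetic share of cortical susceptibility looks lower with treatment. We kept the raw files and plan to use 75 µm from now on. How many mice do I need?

Your values come from fitting two opposing components to signals already mixed within each voxel. With DECOMPOSE-QSM in fixed amyloid-bearing cortex, larger voxels push mean paramagnetic susceptibility (PCS) up and diamagnetic magnitude (|DCS|) down. Your endpoint, |DCS|/(|DCS|+PCS), can thus fall without treatment, resembling amyloid loss with iron gain. An inflated effect would leave you underpowered.

Rebuild the pilot first. Denoise both groups' complex data and use echoes around 3–15 ms. Cut the untreated k-space down to 45, 60 and 75 µm without altering the field of view. Take everything afresh through unwrapping, background removal, per-echo inversion and decomposition, fixing kernels in micrometers. Blurring the old maps will miss the bias. Its size is poorly established, so track both components and their fraction across resolutions in matched cortex free of vessels and artifacts.

Using only 75 µm values, estimate the group difference Δ and between-animal standard deviation s. For 80% power at two-sided 5% significance, you need about 16s²/Δ² mice per group. Allow for a smaller true effect, and budget for confirmatory amyloid staining.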